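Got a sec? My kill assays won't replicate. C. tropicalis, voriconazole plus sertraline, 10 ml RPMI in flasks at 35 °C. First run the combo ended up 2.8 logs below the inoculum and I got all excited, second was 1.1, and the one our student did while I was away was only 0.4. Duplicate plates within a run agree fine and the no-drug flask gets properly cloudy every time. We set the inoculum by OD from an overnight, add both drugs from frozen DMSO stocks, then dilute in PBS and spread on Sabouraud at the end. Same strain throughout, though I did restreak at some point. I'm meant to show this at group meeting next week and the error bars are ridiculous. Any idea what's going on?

My best bet is that the cells are starting in different states. Your duplicates argue against plating error, but matching OD doesn't match culture age or viable count, and a cloudy control would hide both. In order, I'd suspect:

1. The inoculum varies. Sertraline killing can depend on growth phase and density, and C. tropicalis clumps and pseudohyphae make OD unreliable. Fix the overnight at, say, 16 hours in YPD at 30 °C, wash, count by haemocytometer and start at 10^5 cells/ml. Always plate at time zero.

2. The drug exposure is falling. Three successively weaker runs would fit stocks taking up water or precipitating with repeated thawing. Make fresh single-use aliquots and keep DMSO matched at 1% or less. Sertraline also loses activity as pH drops, so use one batch of RPMI with 0.165 M MOPS at pH 7.0.

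3. The endpoint sampling differs. Survivors may regrow, clump or stick to the glass, and duplicates from one dilution series share those errors. Fix the harvest time, flask type and shaking speed, and vortex well before making two separate series.

4. The restreak picked up a more tolerant variant. Go back to the freezer stock and use several colonies from a fresh plate.

The quickest test is to run old and fresh drugs against overnights from your current plate and a fresh freezer streak, all at the same counted density. Add one combination flask from a deliberately older overnight, plus untreated and single-drug controls, and plate at 0, 6, 24 and 48 hours. Whichever change shifts the kill is your lead. If none does, have the student run it beside you, and try sertraline at half and double strength, since you may be on a steep part of the dose response.

For group meeting, show the three runs as separate points in date order. All three finished below the inoculum, so you can fairly say the direction is consistent and the size is unresolved.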